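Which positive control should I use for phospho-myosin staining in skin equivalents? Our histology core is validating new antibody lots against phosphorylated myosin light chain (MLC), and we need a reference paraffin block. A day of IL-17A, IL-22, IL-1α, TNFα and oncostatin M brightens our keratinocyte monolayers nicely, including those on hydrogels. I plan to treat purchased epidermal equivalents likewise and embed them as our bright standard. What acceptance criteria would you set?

Try untreated equivalents as the bright standard. That cocktail can lower phospho-MLC in stratified epidermis within a day, so your plan could make you reject a good antibody. Hydrogels change stiffness, but they do not supply the differentiated, junction-dependent upper layers of tissue.

Using a trusted lot, establish the normal pattern. Phospho-Ser19 should be cytoplasmic and strongest basally, while phospho-Thr18/Ser19 should outline spinous and granular cells. Accept new lots that reproduce this on adjacent sections. Favor pattern over brightness, because handling affects phosphoprotein preservation in paraffin.

A treated block might serve as your dim standard, but qualify it first, since the decrease has little supporting evidence and your supplier's cells may differ. Process treated and untreated equivalents together, subtract background, and divide treated by untreated mean epidermal intensity across independent batches. Look for a ratio below one and fragmented outlines. Confirm stimulation through CCL20 induction and your usual monolayer response.

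Don't certify a block as bright from nuclear YAP or disrupted E-cadherin. Both appear in either format, whichever way phospho-MLC moves.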